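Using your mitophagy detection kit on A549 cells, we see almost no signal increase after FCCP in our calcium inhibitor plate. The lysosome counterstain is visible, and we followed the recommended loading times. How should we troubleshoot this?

Start with the FCCP wells that received no calcium inhibitor. If those respond, the kit is working and your inhibitor may be suppressing mitophagy or lysosomal acidification. If they are also flat, or weren't included, weak induction is the best bet, since A549 cells express little Parkin.

- To check induction, compare 10 and 20 µM fresh FCCP at 6 and 24 hours, watching viability. Confirm depolarisation with TMRE in separate wells, as serum reduces FCCP potency. Include 1 mM deferiprone for 24 hours as a Parkin-independent positive control.

- If deferiprone also fails, check loading and detection. Load fresh mitochondrial dye in serum-free medium before any drugs, because uptake can depend on membrane potential. Image live with the specified filters, as plate readers can miss sparse puncta.

- If the counterstain is dimmer in treated wells, suspect raised lysosomal pH, which FCCP itself can cause. Visible staining doesn't guarantee normal acidity. Try 10 µM oligomycin with 4 µM antimycin A instead.

On the next plate, run vehicle, inducer, inhibitor and both together, plus inducer with 100 nM bafilomycin, which should suppress a true signal. If your inhibitor is BAPTA-AM and it blocks the response, blot LC3 with and without bafilomycin and try a lower dose, since even 10 µM can stall general autophagy in some cells. If only deferiprone works, use it or Parkin-expressing cells. If nothing works, send us the lot number, images, filter settings and inhibitor details so we can investigate.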